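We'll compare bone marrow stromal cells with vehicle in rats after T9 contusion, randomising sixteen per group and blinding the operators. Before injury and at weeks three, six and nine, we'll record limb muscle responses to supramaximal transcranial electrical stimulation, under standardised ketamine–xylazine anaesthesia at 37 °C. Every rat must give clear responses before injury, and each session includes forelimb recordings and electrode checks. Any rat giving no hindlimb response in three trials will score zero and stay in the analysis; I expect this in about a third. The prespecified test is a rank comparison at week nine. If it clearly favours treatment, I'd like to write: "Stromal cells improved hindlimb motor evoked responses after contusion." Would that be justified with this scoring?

The first thing to consider is whether a zero reflects the rat or a failed recording. Clear responses before injury exclude animals that were never recordable, while forelimb responses and electrode checks show that stimulation and recording worked on the day. Supramaximal stimulation and three trials guard against a near-threshold miss. An absent hindlimb response is therefore a real outcome, and dropping those rats would bias the comparison by removing the worst results.

Next is whether so many zeros overwhelm the test. A third of 32 is about eleven rats tied at the bottom, leaving about 21 with graded values. That tie reduces the variance of the ranks by only about 4%, which a standard tie correction handles. Any small responses hidden below detection would rank lowest anyway. The floor could conceal improvement among the worst injuries, but it would not manufacture a treatment advantage.

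Anaesthesia and cooling can alter these responses, but both are standardised, and the forelimbs would reveal general suppression. Uneven injury severity is covered by randomisation and the test, operator judgement by blinding, and selection of a flattering time point by your week-nine prespecification.

That leaves what the signal means. Strong transcranial stimulation can recruit brainstem pathways, and larger responses could reflect spared fibres, greater excitability below the lesion or better preserved muscle. These possibilities would matter if you claimed corticospinal regeneration or better walking. Your sentence claims only an improvement in the evoked response, which is what you measure. It also holds whether the advantage comes from more rats responding, larger responses or both.

So yes, if the week-nine comparison clearly favours treatment, the sentence is justified with this scoring. Go ahead as planned.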